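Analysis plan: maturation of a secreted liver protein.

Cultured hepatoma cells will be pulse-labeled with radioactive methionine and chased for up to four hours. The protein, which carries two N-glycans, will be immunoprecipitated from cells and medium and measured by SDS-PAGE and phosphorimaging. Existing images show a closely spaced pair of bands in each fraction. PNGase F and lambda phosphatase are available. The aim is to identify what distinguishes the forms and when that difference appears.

A quick reading of separate digests could assign the pair to proteolysis when it actually differs by phosphate. Such a pair can persist with either enzyme and merge only with both. Glycans may conceal the mobility change, or glycans or folding may protect the phosphate. A responsive control phosphoprotein rules out neither explanation. The primary comparison will therefore be PNGase F alone against PNGase F followed by phosphatase.

1. Each immunoprecipitate will be washed free of phosphatase inhibitors, eluted by denaturation, and supplemented with nonionic detergent to counter the SDS. Protease inhibitors will be present throughout.
2. Each eluate will supply four equal aliquots for mock, phosphatase, PNGase F, and combined treatment. Deglycosylation will come first, followed by phosphatase with manganese. Buffers and incubations will be identical.
3. Aliquots will run in adjacent lanes on a gel chosen to resolve the deglycosylated forms.
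4. We will record band spacing and summed signal, treating the cellular and secreted pairs independently because their causes may differ. A downward shift of both bands leaves their separation unexplained.
5. Merging with PNGase F alone will be attributed to N-glycans. Merging that requires phosphatase, with or without deglycosylation, will be scored as probable phosphorylation. Persistence after complete double digestion will prompt tests of cleavage, O-glycosylation, and alternative initiation, without excluding resistant phosphate.
6. A merged band must retain approximately the counts of both original bands, since degradation of one can imitate merging. Inhibited phosphatase must leave the pair intact. Confirmation will use Phos-tag gels of deglycosylated material.
7. Timing will be estimated from each form's share of the signal in the PNGase F lanes across the chase.

Support for this precaution is narrow and does not establish how endogenous proteins behave, which these lanes will test for ours. Phosphorylation that leaves mobility unchanged will go undetected by the digests.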